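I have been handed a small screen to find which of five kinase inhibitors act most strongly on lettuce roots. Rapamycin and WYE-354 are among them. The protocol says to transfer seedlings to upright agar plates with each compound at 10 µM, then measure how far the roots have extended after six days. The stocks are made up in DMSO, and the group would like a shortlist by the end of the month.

A final length will mix up how strongly a compound acts with how long it keeps acting. Rapamycin and WYE-354 worry me because their effect on agar can be gone in a day or two. Four or five days of normal growth could then make me discard an active compound. Precipitation is a plausible but unproven explanation, and the sparse evidence comes from Arabidopsis, so I need to see what lettuce does.

I will dot each tip's position on the plate at transfer and every 24 hours, checking for crystals as I go. From one final scan I can measure the gaps between dots. For each compound, I will divide the mean growth on a given day by the mean growth on matched DMSO plates that day, using replicate plates for uncertainty.

A ratio that starts low and returns towards 1 means the effect has worn off. In that case I will rank all five over the same early window and list duration separately. If every ratio stays level, the original protocol will do.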